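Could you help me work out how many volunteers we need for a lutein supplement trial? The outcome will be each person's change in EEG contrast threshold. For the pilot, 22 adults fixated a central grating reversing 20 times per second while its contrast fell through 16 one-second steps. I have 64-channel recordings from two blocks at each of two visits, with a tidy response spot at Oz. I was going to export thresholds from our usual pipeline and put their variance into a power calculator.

Settle the reference before estimating that variance, because noisy thresholds inflate the sample you need. The usual whole-head average leaves shared posterior background largely intact and can import distant muscle artifacts. With a compact response, a small occipital reference can cancel proportionally more noise than signal, giving steadier thresholds despite smaller amplitudes.

1. Repair bad channels, since each weighs heavily in a small reference. Confirm the compact Oz peak on an average-referenced map.

2. Subtract the mean of Oz, O1, O2, POz and Iz from every channel. Oz becomes 0.8 × (Oz − mean of its four neighbors), an approximate Laplacian. The 0.8 cancels in the z-score.

3. Average the trial waveforms for each step, then take the Fourier amplitude at 20 Hz.

4. Calculate z = (amplitude − noise mean) / noise standard deviation, using the bins at 13–18 and 22–27 Hz.

5. For each person and condition, choose the electrode with the highest mean z over the eight strongest contrasts. Do not average the five reference waveforms, which now sum to zero.

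6. Going from high to low contrast, set the threshold at the last nonsignificant step for which at least three of the four preceding steps exceed z = 2.33.

7. Repeat with the whole-head average. Compare z-scores, failed estimates and ICC(3,1), bootstrapping participants for intervals on the differences. Do this between visits as well as blocks, because a gain across days is not established.

Then fix the reference and calculate s, the standard deviation of between-visit changes in log threshold. For 80% power at a two-sided 5% level, you need roughly 16s²/d² people per arm, where d is the group difference in change worth detecting. Allow extra for dropout and the small pilot. Any claim that people actually see better will need separate behavioral validation.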